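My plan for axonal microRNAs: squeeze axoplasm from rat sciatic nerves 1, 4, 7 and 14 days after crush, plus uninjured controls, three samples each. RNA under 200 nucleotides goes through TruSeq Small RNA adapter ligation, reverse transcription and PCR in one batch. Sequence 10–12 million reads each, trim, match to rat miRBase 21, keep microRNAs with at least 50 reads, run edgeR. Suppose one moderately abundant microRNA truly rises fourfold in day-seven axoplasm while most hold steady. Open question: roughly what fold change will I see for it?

If your fold change came out wrong despite good-looking libraries, I would look first at adapter ligation, which can favour some microRNAs over others by orders of magnitude. That preference depends mainly on sequence and structure, however, and you are comparing the same sequence within one batch. A microRNA captured at one-tenth efficiency in both groups still rises fourfold. To erase the rise, its capture would have to fall fourfold specifically at day seven, which is unlikely. PCR bias largely cancels in the same way.

The other hidden step is the squeeze, since injured nerve could release more Schwann cell or macrophage RNA and alter the library's composition. That matters when assigning a change to axons, but here the rise is real and most microRNAs hold steady, which is what edgeR's TMM normalisation needs. Even without that correction, a species rising fourfold from 1% of microRNA reads would appear about 3.9-fold higher.

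You should see roughly fourfold, or a log2 fold change near 2. A moderately abundant microRNA should clear your 50-read filter comfortably at this depth. With three samples per group, a rough range of threefold to fivefold or sixfold would be unsurprising.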